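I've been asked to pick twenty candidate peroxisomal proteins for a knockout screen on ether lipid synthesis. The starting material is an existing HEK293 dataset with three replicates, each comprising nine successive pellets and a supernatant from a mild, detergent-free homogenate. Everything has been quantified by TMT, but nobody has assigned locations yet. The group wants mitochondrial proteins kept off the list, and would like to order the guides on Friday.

My list will only be as good as the peroxisome class, so what could contaminate it? My first instinct is mitochondria, and to ask for a gradient. But I need only different profile shapes, and stepped pelleting can provide those, probably because the larger mitochondria come down sooner. An 8–18% iodixanol run could be worse. Peroxisomes do band cleanly at higher density from mouse liver, but that involves prior pelleting and a denser gradient.

The likelier weak pairs are peroxisome/ER, ER/plasma membrane and lysosome/mitochondrion. The first could waste our guides, as could endosomal proteins with similar profiles.

I'll scale each profile to total one and view the markers over several components. Next I'll compare peroxisomes with mitochondria, ER and endosomes, dividing mean between-set Euclidean distance by each mean within-set distance. Where ratios approach one, I'll merge the classes and flag their candidates for imaging before we order. Then I'll classify, check cross-validated F1 and rank.

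These expectations come mostly from one cell line, and other labs' experience varies, so today's job is checking our markers.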